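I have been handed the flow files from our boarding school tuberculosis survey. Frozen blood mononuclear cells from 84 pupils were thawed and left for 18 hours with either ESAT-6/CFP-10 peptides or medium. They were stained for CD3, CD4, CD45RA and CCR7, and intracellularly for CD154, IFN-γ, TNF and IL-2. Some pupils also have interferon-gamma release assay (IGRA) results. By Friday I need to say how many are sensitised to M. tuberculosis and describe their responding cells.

If I simply subtracted medium from peptide and counted everyone with CD154-positive cells left over, I could greatly overstate sensitisation. After overnight culture, CD154 can have high background. Subtraction removes its average level but leaves its noise, plus any non-specific activation caused by stimulation. Something like half of IGRA-negative pupils could look positive. The three cytokines are a better guide, because they tend to be scarce before IGRA conversion and rise clearly afterwards, whereas CD154 may barely move.

I will work in this order.

1. I will plot the raw unstimulated frequency of every marker.
2. My primary gate will be CD4 cells making any of IFN-γ, TNF or IL-2. This choice matters most. CD154 is still informative alongside a cytokine, but cells expressing it alone go in a separate table.
3. I will export positive and total CD4 counts and compare each pupil's two wells using MIMOSA, a Bayesian mixture model. Failing that, I will use one-sided Fisher's exact tests with Benjamini–Hochberg correction.
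4. A responder must have both a false discovery rate of at most 0.01 and a stimulated frequency at least three times background. Going from 0.02% to 0.14% meets the fold rule, while going from 0.40% to 0.52% does not.
5. I will describe CD45RA and CCR7 only in responders, since those proportions are not corrected for background.

The evidence against CD154 alone is thin and laboratories disagree, so I should check which readouts separate our own IGRA-negative and IGRA-positive pupils, ideally including samples spanning a conversion. Medium wells cannot do that job.

My report will say that this strict rule misses weak responses, especially soon after conversion. I will label CD154-only signals as unresolved, since real responses without IFN-γ can occur.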